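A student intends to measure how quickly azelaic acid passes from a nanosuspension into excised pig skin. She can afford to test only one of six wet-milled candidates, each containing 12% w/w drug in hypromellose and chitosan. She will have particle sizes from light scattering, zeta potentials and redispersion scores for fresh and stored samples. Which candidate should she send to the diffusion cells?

**Why not send the finest?**
Batches under roughly 400 nm usually carry micron-sized needles from the outset, despite acceptable readings. She would be testing a needle-containing mixture as though it were all nanoparticles.

**Would a coarser one be safe?**
Size cannot clear it, because warm storage produces needles in coarser batches too.

**How should she choose?**
She should mill gently with cooling, then use 200× and 500× microscopy on day zero and after ten days at room temperature and 40 °C. After excluding batches with needles exceeding 2 µm, she should send the steadiest, most easily redispersed survivor.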